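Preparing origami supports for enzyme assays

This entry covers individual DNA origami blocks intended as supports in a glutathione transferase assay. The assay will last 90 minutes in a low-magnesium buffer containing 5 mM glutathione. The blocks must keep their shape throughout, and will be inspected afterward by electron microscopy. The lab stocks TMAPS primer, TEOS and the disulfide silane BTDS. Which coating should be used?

TEOS is a concern when glutathione is supposed to open a coating. Even a minor share can prevent a BTDS blend from dissolving, with enough variation between labs that such blends need testing. Here the coating must stay intact, so the standard recipe is appropriate.

1. Add TMAPS to the origami at sixfold molar excess over nucleobases. This cationic primer binds the DNA and provides sites for silica growth.
2. Add TEOS at 15-fold excess over nucleobases and rotate for six hours. TEOS coatings still protect after three hours in 10 mM glutathione, which exceeds this assay's exposure. BTDS would introduce links that the buffer can cut.
3. Wash away unreacted silane, so that it isn't carried into the enzyme reaction.
4. Hold coated and bare samples in assay buffer for 90 minutes and inspect them. This is the routine check that the batch was coated properly.
5. Once the coated blocks pass, run the assay with the TMAPS and TEOS batch.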